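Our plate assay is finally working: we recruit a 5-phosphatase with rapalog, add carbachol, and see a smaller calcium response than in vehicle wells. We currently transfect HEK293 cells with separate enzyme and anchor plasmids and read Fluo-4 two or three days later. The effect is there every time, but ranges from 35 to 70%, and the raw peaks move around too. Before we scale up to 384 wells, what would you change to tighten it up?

I'd replace the double transfection first. Fluo-4 reports every cell, but only those carrying both plasmids respond to rapalog, so your effect probably tracks transfection efficiency.

1. Make a stable line with anchor and enzyme on one 2A or IRES construct, preferably inducible. Choose modest expression, since the enzyme is always active and can lower PIP2 before recruitment.
2. Fix the timing at about 24 hours after induction or transfection. Start with 15,000 cells per well on poly-D-lysine, resting plates for 30 minutes at room temperature to reduce edge effects.
3. Run a carbachol curve and use about the EC80, because saturating agonist can mask partial depletion. Keep rapalog exposure constant, say five minutes, with matched vehicle.
4. Use no-wash dye loading for 60 minutes at a consistent temperature, as HEK293 cells detach easily.
5. Calculate ΔF/F0 and normalise to vehicle wells on each plate. That ratio hides any response lost before recruitment. Only some setups show this loss, so during validation compare ΔF/F0 in vehicle wells with active versus dead enzyme, both with anchor. If active wells respond less, try lower or briefer expression and recheck.

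If you stay with transient transfection, linking GCaMP to the construct in place of Fluo-4 restricts the signal to transfected cells.

Before committing, run 384-well plates with alternating vehicle and rapalog columns on three separate days, looking for CVs below about 10% and a Z′ of around 0.5 or better.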